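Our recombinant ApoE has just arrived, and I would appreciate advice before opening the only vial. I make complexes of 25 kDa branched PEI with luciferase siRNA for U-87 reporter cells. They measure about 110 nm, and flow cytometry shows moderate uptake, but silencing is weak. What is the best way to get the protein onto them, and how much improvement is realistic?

Most people would begin by precoating with polysorbate 80, as is done for solid nanoparticles. Please don't spend your vial that way. Polyplexes treated like this can lose practically all their uptake, while showing respectable size, charge and improved ApoE binding. Cutting the concentration is no dependable fix, since that can leave PEI complexes unstable.

Instead, form them at about N/P 7 in 10 mM HEPES at pH 7.2. Thirty minutes later, pipette ApoE straight in to 12.5 µg/mL and hold for an hour at room temperature. Try concentrations on either side too, as that figure has not been optimized.

Using 24-well plates, expose cells to 50 pmol labelled siRNA per well for a day without serum. Include free siRNA and uncoated complexes made up to the same volume, add trypan blue before cytometry, and read luciferase in sister wells.

Realistically, uptake may rise by a tenth or two, and silencing may not budge. A hydrophobic polymer is the more promising next move, though evidence is sparse, so compare it side by side.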